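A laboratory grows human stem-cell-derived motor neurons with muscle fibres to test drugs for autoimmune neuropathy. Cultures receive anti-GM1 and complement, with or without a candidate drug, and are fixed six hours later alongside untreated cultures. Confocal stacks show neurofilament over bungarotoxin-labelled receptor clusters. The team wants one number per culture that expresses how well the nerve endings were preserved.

Consider what can lie over a cluster. Let N clusters have continuous branches, F have disconnected fragments and A have no stain, with total T = N + F + A.

The staining antibody binds neurofilament whether or not the branch is whole. Counting positive clusters therefore gives 100 × (N + F) / T, whereas the intact percentage is 100 × N / T. The count overstates preservation by 100 × F / T percentage points. If injury only moves terminals from N to F, the count never changes, and a drug preventing that move appears useless. Intensity fails similarly when fragments retain their stain.

The outcome must therefore be 100 × N / T. Obtain it by choosing at least 100 clusters per culture on bungarotoxin alone and classifying them blind, through the stack, against fixed criteria. Use independent cultures as replicates, with untreated cultures as the baseline because some clusters are never innervated.

The two measures agree when F is negligible. Evidence for lingering fragments is sparse and comes from mice, so inspect injured pilot cultures first.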